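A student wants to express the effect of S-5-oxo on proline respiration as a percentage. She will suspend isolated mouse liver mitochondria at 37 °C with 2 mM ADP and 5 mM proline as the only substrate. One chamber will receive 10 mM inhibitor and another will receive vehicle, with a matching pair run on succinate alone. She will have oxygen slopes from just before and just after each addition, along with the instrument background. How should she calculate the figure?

Each slope is the sum of mitochondrial consumption and instrument background, so first subtract the background. Call the corrected rates before and after inhibitor B and A, and those before and after vehicle b and a.

The inhibitor must also work in the sample for the comparison to be informative. In mouse kidney mitochondria on 5 mM proline, 10 mM S-5-oxo gives no detectable inhibition even though proline dehydrogenase carries the respiration. Her mitochondria come from liver, where it does inhibit at exactly these concentrations, so the ordinary calculation applies.

Time, dilution and solvent multiply the control rate by a/b. Without inhibitor, the treated chamber would therefore be expected to reach B × (a/b). The fraction remaining is A divided by that expected rate, which gives:

Percent inhibition = 100 × [1 − (A/B)/(a/b)].

Protein loading cancels within each ratio. The same formula applied to her succinate pair flags nonspecific inhibition. She should go ahead with S-5-oxo, calculate the percentage for each preparation, and report the mean and spread.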